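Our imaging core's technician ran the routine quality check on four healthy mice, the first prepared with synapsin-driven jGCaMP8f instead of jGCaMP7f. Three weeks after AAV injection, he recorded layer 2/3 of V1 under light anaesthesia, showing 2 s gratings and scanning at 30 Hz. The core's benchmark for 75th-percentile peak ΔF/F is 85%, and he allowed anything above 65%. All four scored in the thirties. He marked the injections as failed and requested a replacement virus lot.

Reusing the established benchmark with a little slack is common practice, but it assumes that the two sensors give similar grating responses. They do not. Although every one of jGCaMP8f, jGCaMP8m and jGCaMP8s outperforms jGCaMP7f for an isolated spike, their peaks in this assay are roughly 0.4, 0.85 and 1.9 times as large, respectively. The brief jGCaMP8f transient often tops out between frames. Its rapid decay and greater linearity probably also leave less accumulated signal during a burst.

The appropriate expectation is therefore 85% × 0.4, or about 34%. Scores in the thirties give no reason to blame the virus. He should suspend the order and redo the check as follows.

First, he should confirm that the benchmark and new scores share the processing that the factor assumes. That means F = cell signal − 0.7 × neuropil, and ΔF/F = (F − F0)/F0, with F0 averaged across the 0.7 s preceding the grating. Peaks come from each neuron's preferred stimulus, with five trials and consistent cell inclusion. If this changes the benchmark, he multiplies the revised value by 0.4.

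Second, he should identify responders with a one-way ANOVA for an evoked increase at P < 0.01, since a leftover amplitude minimum would penalize this sensor. Cells used for decay estimates also need a trial-averaged peak more than four standard deviations over baseline.

Third, he should build acceptance limits, for both amplitude and responsive fraction, from per-animal values in healthy jGCaMP8f mice. The factor is based on limited data and says nothing about normal variation between animals.

Finally, he can test for missed peaks by scanning a narrow strip at around 120 Hz and comparing the full recording with every fourth frame. Blank intervals need identical treatment to reveal noise-driven maxima. Sampling may explain only some of the difference.

The revised benchmark belongs to this protocol alone. Users with other stimuli, scan rates or preparations will need their own measurement.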